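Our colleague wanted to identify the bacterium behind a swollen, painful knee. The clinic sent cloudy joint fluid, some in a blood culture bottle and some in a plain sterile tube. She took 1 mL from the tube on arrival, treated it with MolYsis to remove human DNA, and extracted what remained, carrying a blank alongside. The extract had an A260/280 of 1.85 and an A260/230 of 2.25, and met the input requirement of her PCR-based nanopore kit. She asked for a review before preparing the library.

Her preparation suits the specimen, and she should make the library.

Host depletion is a poor bargain when the starting material is broth from a bottle that has flagged positive. Growth has by then made most of the DNA microbial, so removing the human share gives only about 1.6 times as much useful sequence, and can leave impurities that ruin a flow cell. Such broth is best extracted untreated with an inhibitor-removal kit, bead-cleaned if A260/230 is below 2.2, and cleared of human reads in software.

Her aliquot, however, came from the plain tube on arrival. Nothing had enriched the bacteria, and cloudy joint fluid is usually crowded with white cells. The greatest possible gain from depletion is 1/(1−h), where h is the human fraction of bases. If h were 0.99, that would be a hundredfold, which could decide whether she detects anything.

Both purity ratios are satisfactory, so no further cleanup is called for. She should sequence the blank too, filter out the remaining human reads, and compare her identification with culture.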